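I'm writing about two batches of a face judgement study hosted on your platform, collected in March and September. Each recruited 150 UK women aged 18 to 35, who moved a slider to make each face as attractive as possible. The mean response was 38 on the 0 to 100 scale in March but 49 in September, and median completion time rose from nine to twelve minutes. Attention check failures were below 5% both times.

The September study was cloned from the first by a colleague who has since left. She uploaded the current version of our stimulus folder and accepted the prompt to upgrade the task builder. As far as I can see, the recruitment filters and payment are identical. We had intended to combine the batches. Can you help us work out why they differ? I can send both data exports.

My best bet is that the stimuli changed with the new folder. A different transform range would shift what each slider value means, and larger or additional images could explain the extra three minutes. If the slider alters weight, a change of format could be enough, since young men's faces tend to be set heavier as 3D models in front and half-profile views than as frontal photographs. Compare both studies' filenames, image counts, file sizes, formats, views and endpoint faces.

Next, the upgrade may have changed the slider's starting position or direction. A mean of 49 is also what you'd get if randomly reversed trials were no longer being recoded. Preview both versions, choose the same face and compare the exported values.

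Please send both exports, plus the folders if possible. Per-face means all collapsing towards 50 would suggest a scoring problem. If responses can be mapped onto identical images, recode and combine them with batch as a factor. Otherwise, analyse them separately or rerun the March version. If the format changed, have one group adjust both versions in randomised blocks to see how much of the gap it explains.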